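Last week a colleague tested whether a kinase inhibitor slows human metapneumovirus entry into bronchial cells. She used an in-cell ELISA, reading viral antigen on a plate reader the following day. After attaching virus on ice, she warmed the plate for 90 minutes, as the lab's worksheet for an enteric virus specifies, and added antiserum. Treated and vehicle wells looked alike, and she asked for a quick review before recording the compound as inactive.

Most people would next raise the dose, but that leaves the likely problem untouched. Over half of bound infectious metapneumovirus can escape antiserum in about ten minutes. By 90 minutes, even virus slowed severalfold may have caught up.

She should first run vehicle alone, adding antiserum at 0, 5, 10, 20, 40 and 90 minutes under one fixed dilution, exposure and temperature. Working within the ELISA's linear range, she should subtract the uninfected blank and divide each signal by its counterpart without antiserum. The zero-minute ratio should be negligible. If five minutes already gives more than 0.5, she needs earlier points, and if the curve is still climbing at the end, later ones. She can then retest at the interpolated 0.5 crossing, giving drug and vehicle separate no-antiserum references.

Borrowing a fusion or uncoating time would be no safer than using the worksheet. With astrovirus 1, half-escape from serum can trail genome release by over an hour, although uptake necessarily comes earlier. Until she has her own curve, the result is inconclusive.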